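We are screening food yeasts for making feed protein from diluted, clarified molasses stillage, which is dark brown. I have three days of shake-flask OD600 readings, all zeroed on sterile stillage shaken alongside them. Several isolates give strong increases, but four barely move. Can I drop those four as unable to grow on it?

Measure their biomass before dropping them. Wild-type and tolerant Clostridium thermocellum can bleach poplar hydrolysate enough to give negative OD600 against sterile medium. Whether your yeasts lighten stillage is unknown, but any fading would mask growth.

Regrow the four, sampling at inoculation and daily. Read each sample against water, pellet the cells, and promptly read the liquid at matching dilution and path length. Cell OD equals whole-sample OD minus supernatant OD. Keep isolates whose cell OD rises beyond replicate variation, checking doubtful ones by counting. If their supernatants always match sterile stillage, your original blank was fine.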